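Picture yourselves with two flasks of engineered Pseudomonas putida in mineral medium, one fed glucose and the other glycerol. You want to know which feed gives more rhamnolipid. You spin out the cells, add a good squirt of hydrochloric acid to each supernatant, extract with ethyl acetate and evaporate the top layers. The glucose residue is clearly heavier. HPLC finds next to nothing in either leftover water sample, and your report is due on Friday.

Declare glucose the winner now, and you may be reporting a difference in extraction as a difference in production. Those squirts may have left the samples at different pH values. With too much acid, or too little, a layer builds up between the liquids, probably from proteins. We call it the interphase. Over 98% of your product can leave the water while only about half arrives upstairs.

So repeat the work with a pH meter. Save a little of each supernatant and bring the remainder to 3.0, using NaOH if you overshoot. Give every 25 mL of sample 5 mL of ethyl acetate, shake for half an hour at room temperature and around 250 rpm, then spin. Look at the boundary and measure both volumes.

Now assay the solvent itself. Its concentration times its volume, divided by the mass you started with, is your recovery. Compare the residues only when both recoveries are high and similar.

Is three a universal number? We have too little evidence to say. If that layer remains, try pH 2 through 5 in triplicate and let organic recovery decide.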